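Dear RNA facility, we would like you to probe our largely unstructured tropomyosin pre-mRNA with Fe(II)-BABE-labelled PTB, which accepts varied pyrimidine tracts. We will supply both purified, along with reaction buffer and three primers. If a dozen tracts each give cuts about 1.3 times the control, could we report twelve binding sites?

Dear colleagues, your design leaves a broadly binding protein alone with an exposed substrate. Without competition, even poor sites get used, and chance encounters become hard to separate from preferred contacts.

Some of your twelve tracts might therefore be cut only because they are unoccupied, inflating the count. Ratios that low also vary between runs, so we couldn't support the claim.

We suggest adding reactions containing 9% splicing-competent nuclear extract, 1 mM ATP and 20 mM creatine phosphate, with 0.9 and 1.2 µM conjugate on 0.1 µM RNA. On simpler pre-mRNAs this can give clearer cuts than purified components, probably because extract proteins suppress stray binding enough to offset scavenging, but tropomyosin RNA binds many PTB molecules, possibly in alternative arrangements, so its cuts may stay weak and you may need a substrate with fewer sites. We would run mock-conjugated cysteine-free protein in the same extract, call ratios of at least 2 strong, and replicate weaker ones. Please also send tract mutants, so that we can check that the corresponding cuts disappear.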